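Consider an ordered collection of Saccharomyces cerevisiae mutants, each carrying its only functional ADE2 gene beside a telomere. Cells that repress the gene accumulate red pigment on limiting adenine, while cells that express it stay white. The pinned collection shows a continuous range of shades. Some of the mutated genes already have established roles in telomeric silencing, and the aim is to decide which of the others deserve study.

Loss of silencing raises reporter expression, which both reduces pigment and permits growth without adenine. A severe defect changes both so much that either readout should find it.

A partial defect causes a smaller change, which unrelated mutations may imitate. Suppose there are S partial silencing mutants and N unrelated mutants. If an intermediate class captures a fraction p of the former and q of the latter, its purity is pS/(pS + qN). Because N greatly exceeds S, even a small q can swamp the class.

Colour plausibly has the larger q, since pigment can fade without any rise in reporter expression, whereas growth requires adenine synthesis. This mechanism is untested. It would, however, explain why intermediate growth is roughly four times richer in known genes than intermediate colour for centromeric ade6+ in fission yeast. The procedure follows from choosing the readout that is harder to imitate.

1. Pin quadruplicates on adenine-free minimal medium with other necessary supplements. Add a plate with adenine, because sickness also changes size.
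2. Include wild type and strong and mild silencing mutants, and read when the mild one separates from wild type. Telomeric ADE2 switches between states, so wild type may grow considerably. Without separation, the assay cannot rank your strains.
3. Class growth as strong, intermediate, slightly raised or wild type, and select all of the first two classes. Requiring paleness can discard true mutants, while a pink quota draws from the diluted class, so impose neither.
4. Use known genes divided by total strains as a proxy for purity in each class of both readouts. This comparison is essential because transfer to budding yeast is unproven. Extend the selection until known genes cease, checking that mild ones appear.
5. Verify mutations in hits and missed known genes, then seek at least doubled native subtelomeric transcripts. Retest negatives with a different reporter at the same site to distinguish adenine-specific effects.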